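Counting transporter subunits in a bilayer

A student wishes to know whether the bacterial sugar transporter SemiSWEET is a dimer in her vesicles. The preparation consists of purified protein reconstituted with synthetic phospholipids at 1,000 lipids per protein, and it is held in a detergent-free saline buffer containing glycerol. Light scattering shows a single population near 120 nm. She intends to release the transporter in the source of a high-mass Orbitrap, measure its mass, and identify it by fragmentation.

The spray additive should match the amount of lipid that must be dispersed. Vesicles formed directly from cellular membranes hold only about 30–50 lipids per protein and clump readily. For them, a strong supercharger is probably unnecessary, and 5% glycerol offers gentle charging along with a steadier spray. The student's vesicles, however, were assembled at 1,000 lipids per protein. They are the uncrowded, lipid-rich material for which conventional proteoliposome protocols were designed, and she should follow one.

1. Remove the salt and glycerol by repeated exchange into ammonium acetate on a 100 kDa filter. A concentration of 500 mM is a reasonable start.
2. Measure the size distribution again to make sure that handling has left the vesicles uniform.
3. Add a strong supercharger, such as 0.1% 3-nitrobenzyl alcohol, to help free the protein from its large excess of lipid.
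4. Spray from an uncoated emitter with a 4–5 μm aperture, using a platinum wire at 1.2–1.5 kV. Reproduce the aperture and placement in every run, as droplet size influences charging.
5. Record a survey with desolvation initially near −160 V, the source near 300 °C and the collision cell at about 5 V. Adjust desolvation to the gentlest value that resolves protein peaks from the lipid background.
6. Look for a charge series at twice the subunit mass, possibly with lipid adducts. Isolate one member and apply electron capture together with collisional activation, averaging until the fragments identify the protein. This may take about 2,000 microscans.
7. Dissociate the same precursor into subunits in a separate experiment, and verify that their masses and charges account for the whole ion.

Agreement among these measurements supports a dimer. If free monomer also appears in the survey, she should see whether it declines at gentler source settings, since release itself can split a complex.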